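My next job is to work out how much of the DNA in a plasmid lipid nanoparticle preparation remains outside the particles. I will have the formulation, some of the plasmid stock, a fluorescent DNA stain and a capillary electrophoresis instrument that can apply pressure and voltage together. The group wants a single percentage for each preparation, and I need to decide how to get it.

First I need free DNA to have a peak of its own. In bare silica at normal polarity, free mRNA separates from DNA-loaded particles, but free plasmid moves with them. Probably plasmid and particles ride different streamlines and end up at similar speeds. A tidy single peak would tell me little.

With a dynamic neutral coating to suppress electroosmotic flow, at −10 kV and 0.6 psi, free DNA emerges first. I lose detail among particle subpopulations, which I can spare. Neither pattern has been quantified or shown beyond one plasmid, about 3 kb with ALC-0315 particles, so mine needs testing.

In each polarity I will inject plasmid, intact particles and particles with two known plasmid additions. A separate peak must rise in step with the additions. Propanol disruption should increase that same peak.

I can't simply take its share of the area, because DNA fluoresces more once particles are broken. If a mode passes, I will try 100 × free DNA ÷ total DNA, using intact and fully disrupted aliquots with their own matrix-matched standards. Until one passes, I will report no percentage from this instrument.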